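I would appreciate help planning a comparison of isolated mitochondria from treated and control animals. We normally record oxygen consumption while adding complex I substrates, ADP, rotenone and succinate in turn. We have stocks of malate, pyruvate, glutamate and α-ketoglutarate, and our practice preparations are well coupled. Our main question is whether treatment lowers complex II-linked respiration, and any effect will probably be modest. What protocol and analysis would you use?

Begin your comparison runs with 10 mM glutamate and 2 mM malate, and keep α-ketoglutarate out of them. This choice carries through to the succinate rate even after rotenone. With α-ketoglutarate instead, brain mitochondria can lose around 40% or more of that rate, and a treatment effect near 20% could go unseen despite good coupling.

The likely reason is that oxaloacetate inhibits complex II. Rotenone restrains its production from malate but leaves open the aminotransferase reaction, glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate. Supplying glutamate consumes the inhibitor, while supplying α-ketoglutarate encourages it to form.

With those substrates in the chamber, add 2 mM ADP and 10 mM pyruvate and take the complex I-linked reading. Follow with about 1.5 µM rotenone and then 10 mM succinate, having established by titration that the amounts are sufficient. The resulting plateau is your main outcome. Then add atractyloside and read the non-phosphorylating rate.

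The supporting evidence is confined to mouse brain under particular conditions, and the mechanism is unconfirmed. To learn what happens in your tissue, give each preparation a separate α-ketoglutarate/malate run. The fraction suppressed is 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). Examine whether the treatment effect depends on background, and avoid a common conversion factor, since treatment could change the suppression itself. Report the α-ketoglutarate runs under their exact conditions, with a warning about possible masking.

Next, verify your finding in a second glutamate-containing sequence, such as one with rotenone added after succinate. Glutamate allows a fair comparison but does not guarantee a difference.

Finally, analyse absolute rates as well as respiratory control ratios, because proportional losses cancel in a ratio. A selective succinate defect predicts normal complex I-linked and complex IV rates, with higher complex I-linked respiration relative to complex II-linked respiration. Only a direct enzyme assay can place that defect in succinate dehydrogenase.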